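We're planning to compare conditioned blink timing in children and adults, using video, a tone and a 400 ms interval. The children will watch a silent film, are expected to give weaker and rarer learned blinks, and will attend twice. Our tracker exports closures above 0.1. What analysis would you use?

Your groups may supply different blends of signal and background, and a score that accepts both will reflect the blend. Image-matching software can likewise favour the wrong part of a slide because it counts tissue on bare glass as agreement.

Chance lid movements could make up more of the children's detections, pulling onsets and peaks toward mid-window, so that weaker learning resembles immature timing. That occurs in mice. To find out whether it applies to you, run the tracker on stimulus-free stretches.

Using puff-free trials, plot amplitude against latency and confirm that the ages overlap in size. Make trial amplitude a covariate in your main onset and peak models, without centring it within person or group, and show unadjusted results too. People also make full-sized spontaneous blinks, which this won't correct, so report their rate in each group.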